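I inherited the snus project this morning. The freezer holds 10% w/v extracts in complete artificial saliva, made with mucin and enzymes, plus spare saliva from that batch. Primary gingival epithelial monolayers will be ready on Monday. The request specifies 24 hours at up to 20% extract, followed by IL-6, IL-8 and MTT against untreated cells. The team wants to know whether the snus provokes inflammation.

What would I see if the snus did nothing? Possibly more IL-8 and less IL-6, since complete saliva can cause both. Switching to salts alone won't rescue me, because that can push IL-8 up by an order of magnitude. MTT would miss either problem.

So Monday's cells get the spare saliva at 1, 2.5, 5, 10 and 20%, beside plain medium. I'll write down tolerances from control variability first, then assay neat, 1:5 and 1:25. My working percentage will be the highest with acceptable blank-to-medium ratios for every endpoint.

I should also price full-thickness tissue, which I'd prefer for its realism and quieter IL-8 background. It would need 20–100% apical blanks, buffer and air-exposed controls, since IL-6 can fall there too. Extraction in medium is my fallback.

Only then will I dose snus, holding saliva constant and dividing by the matched blank. I'll report concentrations and both ratios. My expectations rest on little evidence, so I want more donors and a known inflammatory stimulus tested in the final vehicle.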